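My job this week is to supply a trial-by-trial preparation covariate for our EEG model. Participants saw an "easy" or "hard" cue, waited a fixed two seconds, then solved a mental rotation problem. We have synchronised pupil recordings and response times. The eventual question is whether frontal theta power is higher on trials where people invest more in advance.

Everything downstream depends on what goes in that column. Mean pupil size relative to the pre-cue period is tempting, but people seem to mobilise just before they need to, and the pupil trails behind. I could end up regressing theta on baseline drift. The rate of widening should register preparation sooner.

For each cleaned trial, then, I'll calculate Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is pupil size and t is seconds. No baseline subtraction is needed.

The starting window is 700 ms before the problem to 300 ms after, since cognitive responses to the problem need about 400 ms to show. Our shapes are bright, though, so I'll stop at 200 ms to avoid the light reflex. I'll settle the start from the final upturn in the grand average, before splitting by difficulty.

This window hasn't been established for single trials. I'll check linearity, split-half reliability and whether steeper trials have faster answers before handing anything over. Size can stay as a secondary column.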